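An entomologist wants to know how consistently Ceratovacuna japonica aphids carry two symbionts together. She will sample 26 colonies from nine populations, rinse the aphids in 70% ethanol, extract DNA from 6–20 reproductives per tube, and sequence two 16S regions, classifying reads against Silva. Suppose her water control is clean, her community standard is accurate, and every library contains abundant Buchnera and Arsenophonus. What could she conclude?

My first thought is that a pooled tube can be positive for both bacteria even if some aphids in it lack one. How much could that hide here? Buchnera is obligate, so the question is really about Arsenophonus. Colony mates are largely clonal relatives that inherit their symbionts maternally, which makes them likely to share infection status. If Arsenophonus were patchy, I would expect some colonies to be negative or weakly positive. For pooling to mislead badly, mixed infection would have to persist widely across nine populations without producing a single such colony. That seems unlikely, although occasional uninfected individuals would be invisible.

I also wonder about surface bacteria or a hidden parasitoid supplying the reads. Neither plausibly gives abundant Arsenophonus in every rinsed sample with both 16S regions, and her controls argue against reagent contamination or misclassification.

I would conclude that the two symbionts co-occur in all 26 colonies across all nine populations, consistent with a stable, probably fixed association in which individuals normally carry both. She should report that as colony-level prevalence. An exact per-aphid rate would need individual PCR or imaging, and showing that Arsenophonus is essential would need functional evidence.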